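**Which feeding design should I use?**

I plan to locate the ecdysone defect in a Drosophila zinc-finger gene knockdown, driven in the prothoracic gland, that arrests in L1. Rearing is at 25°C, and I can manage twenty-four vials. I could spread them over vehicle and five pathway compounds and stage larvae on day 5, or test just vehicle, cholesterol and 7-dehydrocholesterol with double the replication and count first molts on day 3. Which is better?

**Best answer**

The shorter design stops watching before the system meets its later demands, and faults that surface only then get scored as cures. Plant geneticists meet this when Arabidopsis chromosomes seem repaired in meiosis I but fall apart once sisters separate, cohesion having probably concealed the breaks.

Your first molt offers similar false comfort. Either sterol can get most larvae to L2 despite a widely weakened pathway, probably because RNAi leaves some activity. You could place the defect too far upstream, with an excellent p-value.

Take the first design, because beating vehicle at L2 locates nothing. Use cholesterol, 7-dehydrocholesterol, 5β-ketodiol, 5β-ketotriol and ecdysone, and note the furthest stage reached. From L3 fractions, calculate (precursor − vehicle)/(ecdysone − vehicle). A leap to near one brackets the last limiting step, whereas progressively higher values suggest reduced activity throughout. Suspect supply if the cholesterol group goes on to develop normally.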